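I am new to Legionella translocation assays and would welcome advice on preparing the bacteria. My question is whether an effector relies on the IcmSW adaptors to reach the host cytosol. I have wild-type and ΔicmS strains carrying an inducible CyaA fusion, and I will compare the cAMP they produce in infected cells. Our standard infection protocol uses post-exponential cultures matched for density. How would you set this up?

Induce for roughly 2.5 hours starting in early exponential growth, then infect with late exponential cultures whose density is still climbing. The secretion system is functional at that stage, and induction provides the substrate.

Your standard protocol would handicap the mutant, because cells lacking IcmS break down DotL, the system's coupling protein, as growth stops. Export then suffers regardless of adaptor dependence, however carefully you match densities. Use hourly DotL immunoblots to place the harvest before that decline, and verify that both strains deliver an IcmSW-independent effector, such as RalF, equally.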